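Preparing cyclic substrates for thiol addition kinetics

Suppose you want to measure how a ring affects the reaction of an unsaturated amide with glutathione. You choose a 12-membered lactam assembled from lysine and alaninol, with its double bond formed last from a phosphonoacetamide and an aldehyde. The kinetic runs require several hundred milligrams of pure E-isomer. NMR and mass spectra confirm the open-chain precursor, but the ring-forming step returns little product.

Most chemists would first dilute the reaction, then try bending the chain by alkylating its middle amide. Dilution discourages dimers but leaves the chain's shape unchanged. A bulky group on the middle amide can suppress closure completely, apparently by obstructing the adjacent aldehyde. That explanation remains tentative, but lingering aldehyde is a useful warning.

The productive site is the lysine ε-nitrogen. A temporary 2,4-dimethoxybenzyl group there commonly lets three-quarters or more of the precursor close.

Introduce it at the outset by stirring Nα-Cbz-lysine, 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and sodium cyanoborohydride in methanol overnight at 40 °C. The resulting secondary amine is acylated with diethylphosphonoacetyl imidazolide (2 equivalents), and the acid is joined to unprotected alaninol with PyAOP and DIPEA. Dess–Martin oxidation supplies the aldehyde.

Drip this over two hours into zinc triflate, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, to about 5 mM. Isolate the ring next day, and deprotect with TFA/thioanisole (9:1, 50 °C, four hours). Before measuring rates, exclude dimer by mass spectrometry and establish E geometry from the roughly 15 Hz vinyl splitting.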